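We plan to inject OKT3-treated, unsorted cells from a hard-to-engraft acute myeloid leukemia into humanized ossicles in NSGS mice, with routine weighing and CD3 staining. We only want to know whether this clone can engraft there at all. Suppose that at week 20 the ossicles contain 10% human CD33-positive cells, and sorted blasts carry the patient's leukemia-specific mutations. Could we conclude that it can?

You might fear that these are normal myeloid cells, but the mutations identify them as leukemic.

The design does invite another doubt, since antibody-coated passengers may be cleared poorly from a niche. That is a suggested reason why OKT3 can fail after local injection, letting T cells cause graft-versus-host disease before a weak leukemia appears. Labs' findings are mixed, and your routine staining will show whether it happens. It makes negative results ambiguous, and is why intravenous delivery, which seeds ossicles about as well, is normally preferred with OKT3 alone.

But you are asking about a positive result. T cells could shorten the experiment or alter the graft's size, but could not manufacture mutant blasts. Your supposed graft is well above the usual 1% threshold months after injection. Report that the clone engrafts, with no repeat by another route.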